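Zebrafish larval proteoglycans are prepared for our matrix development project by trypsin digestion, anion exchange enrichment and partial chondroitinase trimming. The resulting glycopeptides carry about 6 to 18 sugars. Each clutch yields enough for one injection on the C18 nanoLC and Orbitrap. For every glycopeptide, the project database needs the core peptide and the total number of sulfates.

1. Acquire in positive mode only, spraying near 1.8 kV. Sulfate is fragile, but gentle ionization appears to remove little. Negative mode sequences peptides poorly, and switching takes time from weak precursors.
2. Record MS1 at 120,000 resolution, because the intact mass supplies the count.
3. Identify peptides by HCD at 30% and 40%, treating the glycan as a neutral loss. Require three b/y ions, the bare peptide or linker ladder, and m/z 362.11. Never count sulfates here, because collisions strip them.
4. Calculate the sulfate count, s = (M − peptide − 993.2809 − 379.1115k)/79.9568. M is the neutral monoisotopic precursor mass minus other modifications and adducts, and k counts disaccharides beyond the hexasaccharide. Accept integer compositions matching within 10 ppm.
5. Look for the bare peptide plus 212.0086 Da, since this reveals a xylose phosphate posing as sulfate.
6. Overlay precursor traces 79.9568 Da apart, because the evidence for limited loss comes from one setup. Exact coelution suggests source fragments. If these are substantial, soften the source and report existing counts as minimums.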